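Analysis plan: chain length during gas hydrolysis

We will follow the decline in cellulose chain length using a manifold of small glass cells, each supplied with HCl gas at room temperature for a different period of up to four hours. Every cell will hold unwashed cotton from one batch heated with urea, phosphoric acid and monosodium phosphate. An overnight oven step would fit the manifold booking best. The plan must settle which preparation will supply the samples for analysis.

The primary analysis will use cotton cured for 72 hours at 105 °C. Apparent dryness will not qualify a batch. With a shortened cure, this unwashed mixture blackens irreversibly and almost instantly in HCl gas, so even the briefest exposures in the series would be spoiled. The three-day cure avoids that loss.

We will combine anhydroglucose units, phosphoric acid, monosodium phosphate and urea in water in molar proportions of 1:0.5:0.5:4.7, vent the oven, and record entry and removal times. The solid will be blended and conditioned in room air to about 6.5 wt% total moisture before receiving 1.1 bar HCl. Slight surface browning, and a little deepening of it in the gas, are expected and will not be grounds for exclusion.

Since the shortest safe cure is not established, any amendment to save oven time will require a preliminary check. A small batch will be divided between the proposed schedule and 72 hours, conditioned at one humidity, and exposed identically without washing. Blackening confined to the shorter schedule will rule that schedule out. For the main series, we will move the manifold booking to follow the full cure.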